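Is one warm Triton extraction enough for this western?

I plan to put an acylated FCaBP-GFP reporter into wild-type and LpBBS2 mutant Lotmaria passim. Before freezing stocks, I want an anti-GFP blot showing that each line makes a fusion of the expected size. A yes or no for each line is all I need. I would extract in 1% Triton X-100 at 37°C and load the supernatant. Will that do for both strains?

Best answer: Yes. This reporter moves into the soluble fraction at 37°C in both strains, so the warm supernatant is the right place to look for it.

The choice of temperatures takes more thought when the question is whether the strains differ in detergent resistance. Their acylated reporters pellet alike at 4°C and dissolve alike at 37°C, yet at 20°C they stay mostly in the wild-type pellet and dissolve in the mutant. Anyone making that comparison needs the middle temperature. You are only asking whether the protein is made, and the point at which it starts to dissolve has no bearing on that.

Here is what I would do.

1. Harvest both reporter lines and wash them in PBS. Take untransfected cells through the same steps so that you can recognize background bands from the antibody.
2. Warm 1% Triton X-100 in PBS, with protease inhibitors, to 37°C before it touches the cells.
3. Resuspend each sample at 10⁷ cells/mL in 150 µL of this buffer and hold it at 37°C for 10 minutes.
4. Spin at 1,000 × g for 5 minutes and move the supernatant to a fresh tube.
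5. Clear that supernatant at 17,000 × g for 10 minutes, still at 37°C.
6. Add SDS sample buffer, heat the samples, and run equal volumes beside a size marker.
7. Transfer, check the loading with a total protein stain, and probe with anti-GFP.

Look for a band at the combined mass of the FCaBP portion and GFP that is absent from the untransfected lane. A band only at about 27 kDa would point to free GFP and would not confirm your fusion.

Go ahead with the single 37°C extraction, and freeze the lines that show the full-length band.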